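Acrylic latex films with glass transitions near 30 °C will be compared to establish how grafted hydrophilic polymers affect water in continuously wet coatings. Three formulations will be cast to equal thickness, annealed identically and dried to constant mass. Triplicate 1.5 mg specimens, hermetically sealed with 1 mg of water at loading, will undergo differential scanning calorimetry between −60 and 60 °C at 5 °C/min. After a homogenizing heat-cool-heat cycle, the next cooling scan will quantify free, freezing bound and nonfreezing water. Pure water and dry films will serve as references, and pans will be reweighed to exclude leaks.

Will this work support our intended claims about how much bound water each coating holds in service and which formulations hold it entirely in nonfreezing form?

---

Nonfreezing water is obtained by subtracting the water that freezes from the total, so any loss would be counted as binding. Hermetic pans and reweighing dispose of that risk. The subtraction also limits sensitivity. Freezing 1 mg of water releases roughly 330 mJ, and a 1% error corresponds to 10 µg, or about 0.7% of film mass. That is tolerable for uptakes of several percent, with the usual allowance for the lower latent heat of supercooled water.

The larger question is whether the films will be as hydrated as a continuously wet coating. They start dry, and at 5 °C/min each passage between 30 and 60 °C takes six minutes, giving about 24 minutes above the dry glass transition before the measured freezing. For an illustrative 100 µm path and a diffusivity of 10⁻⁷ to 10⁻⁸ cm²/s, diffusion takes roughly twenty minutes to three hours. Swelling is slower still, because hydrophilic domains can grow into water pockets only as the surrounding polymer creeps. Near the glass transition, that can continue for days or weeks.

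Incomplete hydration would affect the categories unequally. The first water to enter associates with polar groups and does not freeze, while freezing bound water appears once larger clusters form. A slowly swelling film could therefore show only nonfreezing water, with the surplus freezing outside it, yet develop a substantial freezing bound fraction in service. Since the grafts can alter uptake rate as well as capacity, even the ranking could change, and triplicates would share the bias.

As planned, the work is unlikely to support either claim, because it risks describing early uptake. That judgment is fairly confident, although the size of the shortfall is unknown. Soak the films at service temperature until both mass and thermograms stop changing, blotting and sealing specimens promptly for each run. Then determine each specimen's total water by puncturing and drying its pan, so that material leached during soaking does not distort the balance.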